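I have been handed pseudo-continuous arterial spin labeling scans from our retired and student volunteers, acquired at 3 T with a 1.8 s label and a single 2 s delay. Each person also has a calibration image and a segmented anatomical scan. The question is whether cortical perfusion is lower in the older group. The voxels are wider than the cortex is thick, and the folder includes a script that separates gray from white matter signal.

Above all, I need to give cerebrospinal fluid (CSF) its own column in that partial volume regression. Labeled water reaches CSF even at our delay and lingers, since T1 there is about 4.3 s. The script would credit that signal mostly to gray matter, inflating it by roughly 10%, perhaps somewhat less with one delay. Wider sulci in the retirees could then distort the age difference.

I will resample the gray matter, white matter and CSF fractions (p) to the perfusion grid. In each 5×5 in-plane neighborhood, I will fit the difference signal by least squares:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Perfusion comes from mGM, the pure gray matter signal. I will not report mCSF as blood–CSF exchange, because it also absorbs signal from sulcal arteries and is unstable where fluid is scarce.

The accuracy gain rests on simplified simulations, so I should rerun without CSF and map the difference. Including it should lower estimates mainly beside sulci and ventricles, and barely affect voxels above 90% gray matter.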